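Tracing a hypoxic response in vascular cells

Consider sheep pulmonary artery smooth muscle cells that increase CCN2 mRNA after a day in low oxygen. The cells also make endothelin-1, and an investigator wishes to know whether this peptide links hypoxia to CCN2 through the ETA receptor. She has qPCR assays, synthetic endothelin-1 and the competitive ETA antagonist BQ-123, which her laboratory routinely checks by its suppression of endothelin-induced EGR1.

Conventional practice confirms the antagonist on a convenient transcript and treats an unaffected target as independent, which assumes that the target is no more sensitive to ligand than the marker. Yet genes served by one receptor may plateau at widely separated concentrations. A target exposed to fifty times its saturating dose remains fully induced after a tenfold loss of activity, although a less sensitive marker may collapse. Whether CCN2 behaves this way must be established in the cells at hand.

Begin with the ligand. Measure CCN2 and EGR1 at the intended harvest time over an endothelin-1 series, extending it downward until CCN2 matches untreated cultures.

Next, calculate the blockade required. Antagonist at concentration B, with dissociation constant K, makes ligand at concentration L behave approximately like L/(1 + B/K). This value must fall where CCN2 barely responds. Residual activity can also be estimated by converting the inhibited EGR1 level into a ligand concentration on the EGR1 curve.

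The decisive step is to calibrate the antagonist on the target. Apply an endothelin-1 dose that fully induces CCN2 and encompasses plausible endogenous exposure, and raise BQ-123 until CCN2 approaches baseline without toxicity. Use that concentration in an experiment comparing normoxic vehicle, hypoxia and endothelin-1, each in the presence and absence of antagonist.

Finally, silence EDN1 and assay the peptide in both lysate and medium. Neither scant secretion nor an ineffective partial knockdown excludes a mediator, because a sensitive gene needs little of it. An effect of silencing alone may reflect inadequate receptor blockade, intracellular action or off-target silencing.

Interpretation rests on the endothelin-1 control. When its induction of CCN2 is blocked and the hypoxic response is unchanged, the evidence favors ETA independence under the conditions tested. When that control fails or is omitted, the report should state that adequate blockade was not shown and a contribution remains possible.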